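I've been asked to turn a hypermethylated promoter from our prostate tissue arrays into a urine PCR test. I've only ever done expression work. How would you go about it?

I would build a MethyLight assay, which is TaqMan qPCR on bisulfite-converted DNA. Bisulfite makes unmethylated cytosines read as thymine while methylated ones stay cytosine, so primers can distinguish them.

First confirm that the exact CpGs from your array are unmethylated in benign prostate, bladder and leukocytes, since these supply the background in urine. Public array data help here. Then design against the converted sequence, using MethPrimer as a starting point. Aim for 70 to 120 bp, with two or three CpGs per primer, one at the 3' end, and more under the probe. Add a CpG-free ACTB assay to measure input, and GSTP1 as a benchmark.

Design a second assay elsewhere in the island, ideally on the opposite strand, and count either as positive. With few tumor copies, fragmented and split into separate strands by conversion, the two often detect different patients, even after a rectal examination.

Start with 400 nM primers, 200 nM probe and 45 cycles, trying annealing temperatures around 60°C. Test fully methylated DNA diluted into unmethylated DNA down to 0.1%, alongside unmethylated, unconverted and water controls.

Collect 30 to 50 mL of first-catch urine, ideally after a rectal examination, which releases prostate cells. Add EDTA or preservative, pellet, extract and convert with a kit. Converted DNA is fragile and single-stranded, so aliquot it and judge it by ACTB Cq. Unlike in expression work, low reference signal makes a negative uninterpretable.

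Pilot about 30 cancers and 30 biopsy-negative men, keeping the second assay if its added cancers justify its added false positives. Then fix the cutoff before validating on new samples. If positives sit near the detection limit, move to digital PCR.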